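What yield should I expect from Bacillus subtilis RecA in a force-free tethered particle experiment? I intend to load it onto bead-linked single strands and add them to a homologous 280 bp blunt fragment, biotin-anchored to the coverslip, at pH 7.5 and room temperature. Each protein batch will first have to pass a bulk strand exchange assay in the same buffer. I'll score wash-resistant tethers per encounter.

Inactive protein is the natural worry, and your batch test covers it. I would look harder at the target, which is small, fixed down and completely paired. Such substrates can react in solution yet seldom accept an invader during an individual surface encounter, probably because there is no open place to begin.

With E. coli RecA, a fragment like yours gives almost nothing at pH 7.5, and about 5% stable tethers at pH 6.5. I suspect your yield will be low too, which could wrongly suggest that the Bacillus enzyme needs a partner protein. But the evidence comes from one enzyme in one laboratory, so I can't give you a figure.

Settle it with a second target. Keep the 280-nucleotide anchored strand, fully complementary to the invader, but pair only its central 204 nucleotides, leaving 38 free at each end. Gel-purify this hybrid and run it beside the blunt version, each with a protein-free control. For E. coli RecA, tails of 35–40 nucleotides give about 10–20% with little background. If your enzyme shares the limitation, the tailed target should clearly win, and you should continue with it.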